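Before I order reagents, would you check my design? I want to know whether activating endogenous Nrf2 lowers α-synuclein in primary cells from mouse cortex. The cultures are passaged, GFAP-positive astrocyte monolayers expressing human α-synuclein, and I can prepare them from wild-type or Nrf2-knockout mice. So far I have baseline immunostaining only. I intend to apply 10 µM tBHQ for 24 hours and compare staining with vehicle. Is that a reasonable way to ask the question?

Your cells are astrocytes, and that makes tBHQ a sound choice. They already express Nrf2, and 10 µM tBHQ does lower their α-synuclein.

The trouble with this compound belongs to cortical neurons, which repress the Nrf2 gene and have weak antioxidant defences. Even after trichostatin A lifts that repression, tBHQ can induce target genes without reducing α-synuclein, possibly because it imposes oxidative stress of its own. For neurons, one compares activators by Jun induction at equivalent Nrf2 activation, which favours nanomolar CDDO-TFEA. Your cultures need neither that selection nor trichostatin A, so proceed with your design.

1. Plate wild-type and knockout astrocytes at similar density and passage number. Use several independent preparations, and deliver the α-synuclein construct in the same way to each.
2. Give each genotype either 10 µM tBHQ or an equal amount of solvent. Set aside sister wells for RNA.
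3. Harvest those wells at 8 hours and measure Srxn1 by qPCR to confirm Nrf2 activation. Hmox1 and Nqo1 are useful supporting targets.
4. Fix the remaining wells at 24 hours and stain for α-synuclein. Keep the imaging settings constant, score without knowing the treatment, and record cell counts as you normally would.
5. Within each preparation and genotype, divide the mean signal per cell after tBHQ by the mean after vehicle. Treat preparations as your replicates, and compare these ratios between genotypes.

A ratio below one in wild-type cells that returns to about one in knockouts means that the reduction depends on Nrf2, and you can take it at face value. Describe it as a short-term decrease in protein burden in cultured astrocytes. You would need a turnover assay to claim faster degradation, and separate experiments to say anything about neurons or intact animals.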